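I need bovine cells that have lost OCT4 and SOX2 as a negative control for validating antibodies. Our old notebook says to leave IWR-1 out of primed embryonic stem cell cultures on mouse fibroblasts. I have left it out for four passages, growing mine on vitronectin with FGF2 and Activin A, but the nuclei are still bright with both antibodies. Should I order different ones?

The notebook's cultures had feeders, and yours have none. IWR-1 is thought to counter WNT supplied by those fibroblasts, although that source is inferred rather than measured. Under your conditions, bovine cells can keep both proteins for at least four passages without the inhibitor, so your antibodies may be reporting correctly.

Before replacing them, find out what withdrawal does in your present system. Divide your maintained stock among four treatments: no compound, IWR-1 at 2.5 µM, the WNT activator CHIR99021 at 3 µM, and the two together. Keep FGF2 and Activin A constant, include a second line, and repeat the notebook's feeder procedure beside them. Passage four to five times, then stain and image everything with identical settings.

Expect CHIR99021 alone and withdrawal on feeders to provide your negative cells. The remaining treatments should stay positive, with the combination showing that IWR-1 protects when there is a signal to oppose.

This behavior has not held in every lab, so confirm marker loss independently by RT-qPCR. Suspect the antibodies if nuclei stay bright in cultures that have lost the transcripts.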